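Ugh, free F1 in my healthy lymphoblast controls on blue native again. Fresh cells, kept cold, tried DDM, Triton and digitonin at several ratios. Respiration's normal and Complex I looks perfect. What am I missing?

My best bet is the Coomassie. G-250 can split F1 from Fo while sparing Complex I, and it was present with every detergent you tried. Persistence across three detergents argues against simple oversolubilisation, while normal respiration and Complex I make a general problem with mtDNA expression unlikely.

Only some samples are affected, so check by splitting one extract between your usual run and high-resolution clear native PAGE, and blotting both. For clear native, omit Coomassie throughout, load with glycerol and Ponceau S, and put 0.05% deoxycholate and 0.02% DDM in the cathode buffer to supply the charge. If the band disappears, use clear native for ATP synthase assembly from now on, since merely reducing the dye cannot exclude the artefact. If it persists, try a gentler run with digitonin, at about 4 g/g protein, and no cathode detergents.

Next, check the detection. Free F1 can transfer more efficiently than the holoenzyme, and a saturated monomer band inflates its apparent share. ATPase staining can also overstate it. Run a twofold dilution series, blot for ATP5A or ATP5B with short exposures, and stain the gel afterwards to see what stayed behind.

The third possibility is damage before loading. Compare your usual preparation with cells gently permeabilised with digitonin, then solubilised and run immediately, without sonication, vortexing or freezing. Use protease inhibitors and low salt, and harvest in log phase at over 90% viability, because lymphoblast clumps can hide dying cells. It is also worth checking that the medium is free of doxycycline and mycoplasma treatments, some of which inhibit mitochondrial translation.

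If the band survives all that as a minor, steady fraction in several control lines on clear native, treat it as your baseline. F1 assembles as a separate module, and growing cells can carry some without any defect. Report free F1 as a percentage of total ATP synthase signal in each lane, with controls prepared alongside every batch. Cells given about 40 µg/ml chloramphenicol for three to four days make a useful positive control for what real accumulation looks like.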